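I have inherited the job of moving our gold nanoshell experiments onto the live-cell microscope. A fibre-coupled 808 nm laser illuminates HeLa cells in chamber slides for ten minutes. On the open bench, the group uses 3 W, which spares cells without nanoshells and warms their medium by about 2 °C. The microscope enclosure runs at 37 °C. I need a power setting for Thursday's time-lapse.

My instinct says 39 °C is a negligible thermal dose, but the cells may run hotter than the bulk medium, and they now start much closer to damage. I should expect 3 W to hurt them, with tolerance perhaps three- to fivefold lower, around 0.6–1 W. That factor has little evidence behind it, so I will expose nanoshell-free slides inside the enclosure to 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W. I will stay below the first decline in 24-hour viability, measured against equally warmed, unirradiated slides.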